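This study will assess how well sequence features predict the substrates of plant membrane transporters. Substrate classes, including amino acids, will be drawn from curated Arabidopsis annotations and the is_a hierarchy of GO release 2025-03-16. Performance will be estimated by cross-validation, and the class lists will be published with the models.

Before labelling, we will exclude GO:0004970 and its descendants from the terms under GO:0015171. Unmodified propagation in this release follows an incorrect link and calls a glutamate-gated ion channel an amino acid transporter, despite evidence filtering. Direct annotations will be matched to the reduced term set, preserving independently supported proteins. We will then review membership by family and domain. The error barely affects accuracy, and its extent in other organisms, later releases and other branches is unsettled. We will use and publish the pruned class for the sake of correct labels.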